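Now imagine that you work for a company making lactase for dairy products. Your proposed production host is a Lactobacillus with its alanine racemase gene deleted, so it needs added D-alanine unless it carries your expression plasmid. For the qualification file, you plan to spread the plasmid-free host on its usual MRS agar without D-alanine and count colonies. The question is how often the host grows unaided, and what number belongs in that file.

Run that count on a second medium too, and file both results. Why bother? In some E. coli built to need wall precursors, brain-heart infusion agar with sucrose and magnesium yields about tenfold more D-alanine-independent colonies than LB does. We can't assume Lactobacillus does likewise, but one medium will never tell you.

So autoclave 75.2 grams per liter of infusion with 20 of agar. Separately autoclave 200 grams per liter of sucrose with 10 millimolar magnesium sulfate, and mix them one to one. Check that your host grows well on this when given D-alanine.

Wash independent stationary cultures, and plate them on this agar and MRS, with and without D-alanine. Wait until counts stop climbing. Divide each selective count by its own medium's supplemented count, correcting for dilution. No colonies? Your 95 percent upper bound is three over the viable cells plated. Restreak several colonies with and without supplement, and keep as escapees those that regrow without it.

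Then test persistence under your process conditions, and qualify the host only if that result and the higher confirmed frequency both meet your specification.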